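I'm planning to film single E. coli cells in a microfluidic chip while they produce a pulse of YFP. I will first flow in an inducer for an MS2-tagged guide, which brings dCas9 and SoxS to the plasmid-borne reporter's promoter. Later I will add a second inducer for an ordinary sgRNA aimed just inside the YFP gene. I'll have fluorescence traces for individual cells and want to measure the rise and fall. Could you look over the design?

Each trace records YFP made under the control of two guides that share dCas9, minus what is lost, mainly to growth. You would naturally credit the fall to binding inside the gene, but a plain sgRNA strongly lowers scaffold-driven activation even without a binding site. With both guides on one gene, expect very little rise too, even before the second inducer arrives.

Rebuild the repressing guide with the same MS2 scaffold as the activating one. That restores activation, and the guide still represses from its downstream position despite recruiting SoxS.

Labs differ in their results on this, so verify it in your chip. Make a second reporter without the downstream site, and film both strains with no inducer, each inducer alone and both together. In the second strain, inducing the repressing guide should leave activation intact. With only the activating inducer, your pulse strain should not be much dimmer than that control.

Check also that the fall is deep enough, since the scaffolded guide may repress less strongly. Collect your pulse movies with the matched pair once it passes.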